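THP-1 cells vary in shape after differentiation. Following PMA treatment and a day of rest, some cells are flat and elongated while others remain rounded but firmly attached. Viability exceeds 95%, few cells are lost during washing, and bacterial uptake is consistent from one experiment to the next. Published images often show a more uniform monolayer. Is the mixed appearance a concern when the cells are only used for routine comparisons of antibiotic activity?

No, a mixture of flat, elongated and rounded adherent cells is normal for PMA-treated THP-1 cells, especially after only one day of rest. Your high viability, firm attachment and reproducible uptake are what matter for comparing antibiotics. Published images reflect different PMA doses, rest periods and cell stocks, and often show the tidiest field.

I would keep your protocol, with three routine habits:

1. Hold the PMA dose, exposure, rest period and seeding density constant, since each can shift the phenotype. Single-use PMA aliquots kept frozen and dark help avoid drift.
2. Maintain stock cultures below about one million cells per mL and within a fixed passage range, such as 15 to 20 passages from thawing.
3. Include untreated wells and a reference antibiotic in each run, and track bacterial growth and drug potency over time.

Investigate only if the appearance changes markedly, cells start detaching, or uptake or control results drift. In that case, try fresh PMA and an early-passage vial first. Resting for three to five days often gives more spreading and may suit studies of macrophage biology, but switching now could make new results harder to compare with your existing data.

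Photograph a few typical fields from a good run, as these will be a better reference than published images when you change serum lots or train someone.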